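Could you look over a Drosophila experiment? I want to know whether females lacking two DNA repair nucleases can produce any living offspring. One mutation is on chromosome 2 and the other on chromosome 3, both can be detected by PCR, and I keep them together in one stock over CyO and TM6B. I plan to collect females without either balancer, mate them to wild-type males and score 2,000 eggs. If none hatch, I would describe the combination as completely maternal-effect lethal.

Put some of that counting effort into making the females a second way. All 2,000 eggs would trace back to one balanced stock, so a zero would not tell you how the same genotype behaves when derived differently.

In C. elegans, mus-81; him-6 mothers from nT1-balanced stocks have no viable progeny, while those from hT2-balanced stocks can found a breeding line. Neither set of mothers carries a balancer. Whether your flies will do anything similar is an open question, but it is worth a few crosses before you write "completely".

1. Score your stock as planned. If larvae hatch and grow up, you have shown that lethality is incomplete. If none hatch, record that for females from this CyO; TM6B stock and continue.
2. Outcross each mutation to wild type for several generations, passing it through females so that recombination can occur. Follow the alleles by PCR.
3. Cross the outcrossed carriers and identify double heterozygotes with no balancer. Intercross these. About one zygote in sixteen will be doubly homozygous, so collect plenty of virgins.
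4. Identify the double homozygotes by genotyping, either from a wing clip or after egg collection. If the numbers are unmanageable, rebuild with balancers other than CyO and TM6B.
5. Set up about ten rebuilt females individually beside ten from the original stock, matching age, food, temperature and wild-type mates. Include each single mutant as a control.
6. Collect eggs throughout the laying period, allow two days at 25°C for hatching, and calculate hatched eggs divided by eggs laid for each female. Keep the two origins separate.
7. Move any larvae to food and see whether they become fertile adults.

Describe the combination as completely maternal-effect lethal only if both sets of females give zero. If the rebuilt females have fertile offspring, report both results and continue your work with the rebuilt flies.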